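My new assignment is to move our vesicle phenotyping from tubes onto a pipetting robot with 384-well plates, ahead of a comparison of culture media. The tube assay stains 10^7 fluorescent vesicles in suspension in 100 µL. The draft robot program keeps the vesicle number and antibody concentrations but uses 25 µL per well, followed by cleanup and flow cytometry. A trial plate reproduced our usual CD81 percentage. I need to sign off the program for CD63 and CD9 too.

The obvious move is to trust the CD81 match and double the antibody if another marker looks weak. But CD81 cannot vouch for CD63. This reduction in volume can lose about three quarters of the CD63 positives while leaving CD81 and CD9 intact, and twice the antibody concentration may not bring them back. Each well has four times the vesicle concentration and a quarter of the antibody per vesicle, and it is unclear which matters.

I will therefore test each antibody at 2.5, 5, 10 and 20 µg/mL, with 2.5 × 10^6, 5 × 10^6 and 10^7 vesicles, in both 25 µL wells and 100 µL tubes. Every dose gets its own isotype gate. I will judge by percentage positive, since brightness can hide the loss, and choose the cheapest condition that extra antibody, extra volume and lower input cannot improve.

For CD63, 2.5 × 10^6 vesicles in 25 µL at 10 µg/mL looks promising because it preserves the tube proportions. The evidence behind this is narrow, so I need to see it agree with our tubes before signing.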